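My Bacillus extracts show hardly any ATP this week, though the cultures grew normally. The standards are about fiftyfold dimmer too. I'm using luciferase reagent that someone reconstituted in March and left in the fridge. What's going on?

The luciferase reagent has almost certainly gone off. Your standards dimmed along with the extracts, which points to the assay, and reconstituted reagent typically lasts only days to weeks in the fridge as the enzyme loses activity and the luciferin degrades.

Make up fresh reagent and compare it with the old on a blank and freshly diluted ATP, from 1 nM to 1 µM, before using any more extract.

- If only the fresh reagent is bright, discard the old bottle and rerun your samples.
- If both are dim, check the luminometer's gain, integration time and filter setting, and that you're using white plates. Then try a new ATP stock.
- If ATP is bright in water but dim in extraction buffer, the buffer is inhibiting the enzyme. Remake it, check any neutralisation step, or dilute tenfold.

Extracts that were promptly frozen at minus 80 °C should be fine to reassay, but repeat any that sat in the fridge. Don't rescale this week's readings, since they are probably too close to background.

Freeze the new reagent in dated, single-use aliquots, protected from light, at the temperature the kit specifies. Let each reach room temperature before use, and run standards on every plate.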